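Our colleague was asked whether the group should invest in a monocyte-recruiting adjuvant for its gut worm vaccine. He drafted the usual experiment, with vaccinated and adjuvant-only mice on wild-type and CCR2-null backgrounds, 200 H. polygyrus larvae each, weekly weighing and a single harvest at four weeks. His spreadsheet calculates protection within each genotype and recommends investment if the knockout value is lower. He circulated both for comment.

The recommendation hangs on a denominator that may never exist. Adjuvant-only CCR2-null mice can succumb with gut haemorrhage as larvae re-enter the lumen, 7–9 days after dosing. Vaccinated knockouts can be expected to survive and expel their worms. Entering the missing controls as zeros would make protection undefined, and averaging a few survivors could bias it.

He should base the decision on vaccinated knockout minus vaccinated wild-type burden, with a confidence interval. Protection can still be given as 1 − (vaccinated mean / wild-type control mean), with that denominator declared. The sheet also needs a survival column and an "unavailable" entry.

Weekly weighing could miss the crisis. Because the risk is poorly quantified, he should pilot a few unvaccinated knockouts under agreed humane endpoints, closely checking weight, colour, posture and faecal blood on days 6–10. Losses would justify a matched harvest on days 5–6 to assess establishment and recruitment.

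If both vaccinated groups are nearly worm-free, clearance gives no reason to invest in CCR2-dependent recruitment. Deaths among controls would indicate a separate role in surviving infection.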